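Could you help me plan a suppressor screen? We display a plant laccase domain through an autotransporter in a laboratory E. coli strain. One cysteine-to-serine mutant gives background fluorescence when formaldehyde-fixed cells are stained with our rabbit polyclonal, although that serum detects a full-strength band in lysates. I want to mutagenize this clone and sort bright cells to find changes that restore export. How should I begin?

Your only evidence of blocked export comes from a serum binding folded, fixed protein. A single replacement can erase that binding while export and function continue, probably through a conformational change that denaturation undoes. Your screen could therefore select for restored epitopes. How often this happens is unknown, so establish the phenotype first.

1. Digest unfixed cells (10^9/mL) with proteinase K (20 µg/mL, 37°C). Pick a time that strips wild-type passenger but leaves a protease-sensitive periplasmic marker intact. Stop the reaction and blot alongside undigested cells.
2. Add triple FLAG to both passengers, far from the cysteine, and verify unchanged expression. Co-stain for tag and passenger, including untagged and export-defective cells.
3. If your construct normally sheds, look for correctly cleaved passenger in filtered, precipitated medium, and exclude lysis.

If these show exposure, preferably in two assays, you have no export block to suppress. Build the library only if all are negative and permeabilization makes the mutant digestible. Resolve disagreements first, and keep one host throughout, because genetic background can alter staining.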